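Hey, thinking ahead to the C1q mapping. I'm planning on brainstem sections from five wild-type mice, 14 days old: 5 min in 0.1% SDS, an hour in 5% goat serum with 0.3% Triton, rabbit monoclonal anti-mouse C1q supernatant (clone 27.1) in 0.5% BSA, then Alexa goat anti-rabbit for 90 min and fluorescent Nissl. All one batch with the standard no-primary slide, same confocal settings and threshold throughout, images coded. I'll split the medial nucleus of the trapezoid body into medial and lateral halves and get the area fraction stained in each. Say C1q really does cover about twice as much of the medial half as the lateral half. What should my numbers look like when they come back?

I'm picturing the measurement as the fraction of pixels above one fixed threshold in each half. Both halves sit in the same section and share the SDS treatment, antibodies and imaging, so a real difference in coverage should carry through fairly directly.

Could some of that fluorescence be something other than C1q? The no-primary slide checks the secondary and autofluorescence, though it cannot test what the primary binds. Still, this is a monoclonal against mouse C1q, and a rabbit primary avoids the endogenous mouse IgG problem of an anti-mouse secondary. The goat serum block also suits the secondary. To size it, I'll take illustrative true coverages of 10% and 5%. An extra percentage point of false signal in each half gives a ratio of about 1.8, and even five points leaves 1.5. Erasing the difference would take overwhelming background or staining concentrated laterally, and I see no reason to expect either. Knockout tissue would be the strict specificity test, but my prediction doesn't depend on it.

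I also wonder about thresholding. Optical blur enlarges bright puncta and merges crowded ones, while faint puncta drop out. That can shift the absolute percentages considerably, but with unsaturated images and moderate coverage it should affect the two halves similarly and change their ratio only modestly.

So I expect your medial area fraction to come back at about twice the lateral one, with medial higher in all or nearly all five mice and the no-primary slide close to zero. As a rough guide, individual ratios might scatter from 1.5 to 2.5, with the mean perhaps slightly below two because of background. The absolute values depend on your threshold, so 10% versus 5% and 20% versus 10% would both fit. I'd average sections within each mouse and report the five medial-to-lateral pairs.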